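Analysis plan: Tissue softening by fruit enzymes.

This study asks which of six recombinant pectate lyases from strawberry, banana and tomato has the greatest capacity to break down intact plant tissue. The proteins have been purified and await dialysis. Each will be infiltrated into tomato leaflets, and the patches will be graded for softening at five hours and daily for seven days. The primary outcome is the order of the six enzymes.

A softening grade arises from an enzyme acting at the pH delivered with it. Grades from a single buffer would therefore confound macerating ability with pH preference. We will first locate each optimum by monitoring polygalacturonate cleavage at 235 nm between pH 3.8 and 10. Each protein will be dialyzed at that optimum, without phosphate, and applied at 0.4 mg/mL with equal calcium. Ranks will rest on softening relative to an adjacent patch of matching dialysate. Because supporting evidence is limited, a secondary comparison in one buffer will test whether the order changes.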